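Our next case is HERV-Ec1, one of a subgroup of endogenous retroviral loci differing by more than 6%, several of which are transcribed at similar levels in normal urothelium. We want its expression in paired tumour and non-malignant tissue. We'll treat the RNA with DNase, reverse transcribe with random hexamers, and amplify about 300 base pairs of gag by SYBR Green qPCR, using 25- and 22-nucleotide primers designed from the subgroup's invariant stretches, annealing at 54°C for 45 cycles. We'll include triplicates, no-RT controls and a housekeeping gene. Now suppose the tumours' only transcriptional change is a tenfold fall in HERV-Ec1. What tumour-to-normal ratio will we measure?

I'll start with what the primers can copy. The loci differ by more than 6%, which means roughly 18 or more differences across 300 base pairs if gag is typical. That sounds ample for telling them apart, but the primers sit in invariant stretches, so those differences all lie between them. Each transcribed relative offers perfect primer sites and should amplify about as efficiently as HERV-Ec1. SYBR Green reports all these products together, and raising the annealing temperature cannot discriminate among perfect matches.

How much would that matter? If HERV-Ec1 supplies a fraction f of the normal signal, the tumour retains everything else plus a tenth of that fraction, giving a ratio of 1 − 0.9f. Even to read 0.2, I would need HERV-Ec1 to supply nearly 90% of the transcripts. Yet several loci are expressed at similar levels. With three equal contributors I get 0.70, with five 0.82, and with ten 0.91. Those correspond to delays of roughly 0.5, 0.3 and 0.14 cycles, against 3.3 cycles for a true tenfold fall. They are comparable to ordinary variation in qPCR and normalisation.

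I also wonder about residual genomic DNA, since every cell carries multiple templates, but DNase and clean no-RT controls would make that contribution minor. Reagents may run out by cycle 45, but threshold cycles are read before the plateau. Neither control nor the housekeeping gene can remove the relatives' signal, because it comes from real RNA.

I therefore expect a tumour-to-normal ratio of roughly 0.7 to 0.9, around 0.8 for five loci, which could easily be read as no change. To recover 0.1, I would use primers with 3′ ends on bases unique to HERV-Ec1, or a locus-specific probe, validated against cloned relatives. Alternatively, I would sequence the existing amplicons and multiply HERV-Ec1's share of reads by the normalised total in each tissue.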